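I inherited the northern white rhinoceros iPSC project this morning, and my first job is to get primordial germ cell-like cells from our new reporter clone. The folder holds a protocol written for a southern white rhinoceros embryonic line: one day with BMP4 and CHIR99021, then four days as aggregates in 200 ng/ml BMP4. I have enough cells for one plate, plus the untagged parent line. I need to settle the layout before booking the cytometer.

Ordinarily I would copy the 200 ng/ml and call the BMP4-free wells negative, but that could define my best cells as background. Preinduction already supplies BMP4, and in some lines adding more suppresses induction.

So I'll replicate 0, 20, 60 and 200 ng/ml equally, expecting that zero may win. My gates will come from undifferentiated and untagged cells. I'll compare positive fractions and positive cells per aggregate, then verify germ cell markers. Preinduction keeps its BMP4, since specification still needs that signal. Support for omission is slim, so I'll repeat the plate before committing.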